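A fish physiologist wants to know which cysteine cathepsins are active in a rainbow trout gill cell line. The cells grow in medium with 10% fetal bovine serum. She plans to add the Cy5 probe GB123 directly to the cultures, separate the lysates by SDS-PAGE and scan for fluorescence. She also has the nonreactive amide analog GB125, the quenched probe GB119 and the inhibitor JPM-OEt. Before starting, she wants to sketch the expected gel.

**1. Should she draw the GB125 lane empty?**

No. She should draw a strong band near 66 kDa in both the GB125 and GB123 lanes, and a faint one for GB119. The non-quenched compounds label albumin from the bovine serum without needing a warhead, and the signal survives SDS-PAGE. Denaturation therefore cannot guarantee that every remaining band reflects a warhead reaction.

**2. How can she recognize a trout cathepsin?**

She should run each probe after pretreatment with JPM-OEt or DMSO. A band qualifies only if the inhibitor suppresses it and GB125 leaves it unlabeled. The first test shows dependence on activity, and the second shows dependence on the warhead. Mammalian cathepsins B and L run at roughly 24–35 kDa, but trout sizes may differ. She should measure qualifying bands separately, since lane totals include albumin.

**3. How certain is her sketch?**

The evidence is qualitative and limited to one probe family, and little serum carryover could weaken the band. Scanning her entire GB125 lane will establish the background in these cells.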